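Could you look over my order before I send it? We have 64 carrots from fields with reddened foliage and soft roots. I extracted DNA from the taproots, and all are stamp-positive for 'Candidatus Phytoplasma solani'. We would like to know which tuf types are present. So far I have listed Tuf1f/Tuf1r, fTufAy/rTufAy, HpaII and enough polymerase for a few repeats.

Your DNA comes from taproots, and you have only one tuf primer system. In beet taproots, that system can fail on close to half of confirmed infections. The cause is unknown and carrots may differ, but I would add fusAF1, fusAF2, tufBR1 and TaiI to the order.

Run your planned PCR first. For anything lacking a clear band near 940 bp, spend the spare polymerase on fusAF1/tufBR1 with the original DNA, then a semi-nested fusAF2/tufBR1 round. In beet, this switch can make coverage nearly complete. Set annealing temperatures with a gradient on a known positive, and count the rescued carrots to see whether the benefit carries over.

Next, divide each product between HpaII at 37°C and TaiI at 65°C. HpaII tells tuf-a from tuf-b, but tuf-d would pass as tuf-b without the second digest. Use 8% polyacrylamide and references for all three types from each primer system, as amplicon lengths differ.

Confirm representative patterns by sequencing, and report any carrots that remain untyped with their stamp results.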